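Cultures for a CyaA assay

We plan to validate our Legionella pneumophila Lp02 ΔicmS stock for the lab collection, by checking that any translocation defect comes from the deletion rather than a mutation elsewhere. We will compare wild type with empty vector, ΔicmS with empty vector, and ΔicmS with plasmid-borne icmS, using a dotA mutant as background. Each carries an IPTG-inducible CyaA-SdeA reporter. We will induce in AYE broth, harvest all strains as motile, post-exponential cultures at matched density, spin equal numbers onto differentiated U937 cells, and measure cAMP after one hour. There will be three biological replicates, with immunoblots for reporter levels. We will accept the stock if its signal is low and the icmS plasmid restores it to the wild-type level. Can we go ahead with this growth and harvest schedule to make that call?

Legionella becomes most infectious as it leaves exponential growth, so the main scheduling risk is that a slower strain gets harvested less mature and looks defective. IPTG induction and plasmid burden can both slow growth enough to do that. You are requiring motility and post-exponential growth as well as matched density, though, and spinning the bacteria onto the cells should remove most remaining differences in contact.

The plasmids could affect secretion more directly. Many Legionella vectors derive from RSF1010, whose mobilization machinery can compete with effectors for Dot/Icm, and some also supply the thymidylate synthase that Lp02 lacks. Either would confound a comparison between strains with and without a vector. Your wild type and mutant both carry the empty one, so those effects should be shared with the complemented strain.

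The reporter is also an effector, and full-length SdeA can disturb host ubiquitin signaling. One hour leaves little time for that to cost you cells, and essentially none for differences in bacterial replication to matter. Because IcmS acts as a chaperone, its loss might lower the amount of fusion protein, but your immunoblots would show that. CyaA needs host calmodulin for appreciable activity, and the dotA strain measures whatever cAMP arises without translocation.

Plasmid-borne icmS may be expressed above its native level, but I would not expect extra IcmS to fully repair an unrelated secretion defect. A second mutation that impaired SdeA delivery, or a polar effect on a neighboring gene needed for it, should leave rescue incomplete, and your rule would then reject the stock. Full rescue would not exclude mutations with no effect on this assay, but you are only asking what causes the translocation defect.

I am confident the schedule supports that call, so go ahead as written.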